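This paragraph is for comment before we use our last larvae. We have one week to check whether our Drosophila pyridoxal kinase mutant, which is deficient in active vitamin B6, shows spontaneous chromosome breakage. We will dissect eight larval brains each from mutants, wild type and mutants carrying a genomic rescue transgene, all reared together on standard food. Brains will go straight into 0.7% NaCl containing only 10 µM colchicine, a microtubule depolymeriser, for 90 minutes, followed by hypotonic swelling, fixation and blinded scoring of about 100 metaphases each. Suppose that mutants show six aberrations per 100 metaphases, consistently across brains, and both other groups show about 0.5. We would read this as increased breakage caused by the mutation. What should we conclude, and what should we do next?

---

Your result would amount to roughly 48 aberrations in 800 mutant metaphases against about four in each control group. Consistency across brains excludes one exceptional animal, and blinding makes scoring bias unlikely. A second mutation on the same chromosome would be a serious alternative, but genomic rescue to the wild-type level answers it.

The harder question is whether the preparation could create breaks only in mutants, since the controls would not expose that. The colchicine method assumes that the incubation merely collects metaphases, and a metabolic mutant might respond to a medium that normal brains tolerate. From what I know of this system, B6 deficiency makes chromosomes sensitive to added sugar, so a glucose-rich culture medium would worry me. Your saline contains none. It also supplies no vitamin that might mask the defect.

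Could 90 minutes without nutrients do the damage? I cannot exclude some contribution, but this is a short, conventional incubation for larval brains, much of their active B6 should be bound to enzymes, and the mutant deficiency existed throughout development. Nothing in your description points to a new injury large enough to explain a twelvefold difference. Colchicine acts on the spindle and is not expected to break chromatids over this interval, while cells held in metaphase have not gone through a faulty division because of it. Swelling and fixation are shared by all groups and give little reason to expect rescuable, genotype-specific breaks.

Diet may influence how large the effect is, but all the larvae ate the same standard food, which is an appropriate condition for calling breakage spontaneous. You are also making no claim about the biochemical route, so supplementation or sugar challenges would spend scarce larvae on a different question.

I would conclude, with good confidence, that the mutation increases spontaneous chromosome breakage in larval brains under your rearing conditions. Use the remaining larvae for the experiment exactly as written, and if those numbers appear, report the frequencies per brain with the rescue alongside.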